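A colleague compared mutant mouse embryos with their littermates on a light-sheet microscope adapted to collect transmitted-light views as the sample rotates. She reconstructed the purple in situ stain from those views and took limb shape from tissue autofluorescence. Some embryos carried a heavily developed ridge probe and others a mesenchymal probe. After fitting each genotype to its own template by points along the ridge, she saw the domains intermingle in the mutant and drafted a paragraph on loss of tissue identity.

The conclusion is premature, because this instrument also relies on fluorescence that dark NBT/BCIP blocks. A heavily stained ridge drops out of the anatomical image and can no longer anchor the fit. One might expect its signal to be thrown clear of the limb, which would make overlap seem all the more convincing. It actually maps inward, onto mesenchymal domains. Darker staining in the mutants could therefore pass for a phenotype.

She should first look for holes in the raw autofluorescence of both genotypes. She should then repeat the ridge probe with a peroxidase-linked antibody and fluorescent tyramide, leaving out glutaraldehyde, fit the warp to the anatomy, and apply it unchanged to the signal. In normal littermates, markers known to lie on opposite sides of the boundary will show how much false overlap remains. This check matters because the improvement has not been quantified.

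Even the new maps cannot reliably assign expression to two thin layers in contact. To claim mixed identity, she needs both probes in one mutant embryo, examined in sections.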